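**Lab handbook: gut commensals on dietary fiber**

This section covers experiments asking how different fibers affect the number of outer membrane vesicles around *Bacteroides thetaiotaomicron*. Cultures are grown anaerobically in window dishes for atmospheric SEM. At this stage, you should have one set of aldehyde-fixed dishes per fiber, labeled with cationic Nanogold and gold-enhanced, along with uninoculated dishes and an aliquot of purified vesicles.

Give every dish intended for counting a modified NCMIR membrane counterstain. With gold alone, vesicles are easily overlooked even when cells look excellent, which can mask a fiber's effect. Use the hood, and wash with distilled water after steps 2–6.

1. Exchange into 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4, to match the first stain.
2. Incubate for 20 minutes in that buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide, which deposits metal in lipid.
3. Allow 20 minutes in filtered 1% thiocarbohydrazide to create further binding sites.
4. Fill those sites using 2% aqueous osmium tetroxide for 30 minutes.
5. Hold overnight in 2% uranyl acetate at 4 °C to raise contrast.
6. Strengthen it with 0.4% lead citrate for 2 minutes.
7. Image at 30 kV under 10 mg/mL glucose, which scavenges radicals.
8. Examine purified vesicles with and without counterstain, because performance in this species needs checking. Stain uninoculated dishes too, because precipitates can mimic vesicles.
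9. Assay supernatants if you need total release, because imaging reaches only about 2–3 µm beyond the window.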